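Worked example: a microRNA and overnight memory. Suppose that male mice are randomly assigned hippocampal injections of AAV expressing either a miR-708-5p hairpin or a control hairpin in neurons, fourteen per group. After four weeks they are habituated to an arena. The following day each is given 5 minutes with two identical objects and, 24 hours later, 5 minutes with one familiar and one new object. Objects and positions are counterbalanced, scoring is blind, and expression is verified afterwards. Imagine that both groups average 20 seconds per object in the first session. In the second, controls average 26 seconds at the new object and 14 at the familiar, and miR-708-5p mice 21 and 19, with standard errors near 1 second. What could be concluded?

The obvious reading is that miR-708-5p impairs overnight recognition memory. Controls spend 65% of their exploration time on the new object, whereas treated mice spend about 53%, close to chance, and that gap is large relative to the errors.

This reading would fail if treated mice were sluggish or uninterested in objects, and so had less opportunity to learn. However, both groups explored for 40 seconds in training and 40 seconds at test. Only the division of that time changed, and counterbalancing and blinding exclude object, side and scorer bias.

The first reading therefore holds: overexpressing miR-708-5p in hippocampal neurons impairs 24-hour novel object recognition in male mice.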